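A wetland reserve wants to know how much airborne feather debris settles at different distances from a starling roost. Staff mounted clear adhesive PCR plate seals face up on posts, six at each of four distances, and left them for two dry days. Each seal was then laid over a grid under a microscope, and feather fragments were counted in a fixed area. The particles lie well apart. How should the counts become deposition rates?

Begin with how a fragment becomes a count. If fragments settle at rate F per unit area per day, an examined area A receives F × A × t of them in t days. A fraction r stays on the surface, and a fraction d of those is detected. The expected count is therefore N = F × A × t × r × d.

Glue is there to raise r. It can backfire when detection requires DNA extraction and PCR, because greasy collectors can yield fewer taxa and plate seals tend to give non-specific bands. A vertebrate DNA survey would therefore start with dry cotton gauze and DNeasy Blood & Tissue.

These fragments, however, were counted by eye where they landed. Nothing has to be extracted or amplified, so the adhesive does not carry that cost, and the seals are suitable.

Calculate N/(A × t) for each seal as usual, then plot the mean and spread at each distance. Since r and d are unmeasured, report this as observed deposition. Identical seals, exposure and counting rules make the comparison between distances reasonable.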